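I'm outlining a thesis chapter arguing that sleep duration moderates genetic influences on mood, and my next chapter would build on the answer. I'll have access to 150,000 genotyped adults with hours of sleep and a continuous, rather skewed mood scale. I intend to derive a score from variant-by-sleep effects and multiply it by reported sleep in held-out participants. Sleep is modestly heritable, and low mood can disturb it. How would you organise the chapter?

Build it around a test that multiplies your interaction score by sleep's additive polygenic score, and give the opposite direction equal space. If mood considerably alters genetic effects on sleep, reported hours contain a genotype-by-mood term. Your planned product would then contain mood and falsely support your argument. I doubt robust standard errors would rescue it.

Begin with scoring. Use 80% of participants to train mood's additive and interaction scores, S_add and S_int, and sleep's additive score, S_sleep.

Next, present simulations on your genotypes, because a weak sleep score and a skewed scale may undermine the substitution. Match the traits' heritabilities, correlation, skew and residual variance. Generate no interaction and a plausible interaction each way, and compare both products.

Then, in the remaining 20%, fit mood ~ S_add + sleep + S_int + S_int×S_sleep + covariates. Repeat everything with sleep as the outcome, correcting for two tests. If just one passes, it points towards a direction without settling it.

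Unless the simulations deliver about 5% false positives and useful power both ways, write the direction up as open and plan the next chapter to stand without it.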